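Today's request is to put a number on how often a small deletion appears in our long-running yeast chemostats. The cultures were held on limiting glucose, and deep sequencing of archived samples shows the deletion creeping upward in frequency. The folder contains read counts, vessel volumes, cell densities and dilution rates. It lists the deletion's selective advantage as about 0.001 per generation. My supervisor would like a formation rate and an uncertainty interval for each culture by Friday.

Is the usual Wright–Fisher fit adequate? The case I know to worry about is a strongly favored variant in a chemostat, around s = 0.1. There the simpler model gets the timing of the sweep wrong and compensates by raising the formation rate severalfold, while still returning the right s.

This deletion's advantage is 0.001, a hundred times smaller. With selection that weak, Wright–Fisher does about as well as a model with explicit nutrient dynamics, so I'll use our existing code.

I'll convert elapsed time to generations of length ln(2)/D, where D is the dilution rate, and match the effective population size to each vessel. Then I'll fit rate and s for each culture under broad log-uniform priors, allowing for read-sampling noise. The ordinary checks still apply: I'll compare predicted and observed frequencies and see whether my assumptions about other beneficial mutations move the answer.

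Friday's table will give the rates and credible intervals as fitted. Dividing them by a correction meant for strong selection would only push them too low.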